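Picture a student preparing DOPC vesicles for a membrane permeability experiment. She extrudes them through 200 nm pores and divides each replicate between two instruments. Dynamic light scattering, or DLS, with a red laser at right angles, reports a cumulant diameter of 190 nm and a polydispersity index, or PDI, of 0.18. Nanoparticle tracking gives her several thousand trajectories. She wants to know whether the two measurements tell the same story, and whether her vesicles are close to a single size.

Her most important decision is to keep the tracking result weighted by number.

You might object that DLS weights by intensity. Surely she should multiply each bin by the thin-shell factor, d⁴[sin(qd/2)/(qd/2)]², where d is diameter and q is the scattering vector? Well, sketch that function for her optics. It climbs to a peak near 225 nm and drops to zero near 350 nm. It probably acts as a window, trimming both ends of her distribution, and it cannot bring back vesicles the camera missed. The converted relative variance typically ends up about 40% short of the PDI, with means that agree no better. Her sample could slip under the customary 0.1 cutoff and be called monodisperse.

So what does she do? First, she recovers the distribution by iterative maximum likelihood. She starts with every size equally probable and updates until chi-squared, comparing observed and predicted histograms of mean squared displacement, changes by less than 1%. Turning each track straight into a diameter would usually add false width. Imposing a lognormal usually removes a fifth to a third of the relative variance, so she accepts that shape only if its likelihood is comparable.

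Second, she divides each bin count by the total to get pᵢ.

Third, she takes the mean, m = Σpᵢdᵢ. It usually sits between the DLS diameter and 20% below it, so roughly 150 to 190 nm here. With a PDI approaching 0.3, it could be 25–40% below.

Fourth, she takes the relative variance, Σpᵢ(dᵢ − m)²/m², expecting it within about 0.05 of her PDI, occasionally 0.08. Bigger discrepancies call for monodisperse beads on both instruments and a search for aggregates.

Finally, she reports her replicates, labels the weightings, and reads both widths together.

Remember that this agreement is empirical and proves neither width true. The evidence is narrow, so with other angles or particles, try both weightings against DLS on several preparations before choosing.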